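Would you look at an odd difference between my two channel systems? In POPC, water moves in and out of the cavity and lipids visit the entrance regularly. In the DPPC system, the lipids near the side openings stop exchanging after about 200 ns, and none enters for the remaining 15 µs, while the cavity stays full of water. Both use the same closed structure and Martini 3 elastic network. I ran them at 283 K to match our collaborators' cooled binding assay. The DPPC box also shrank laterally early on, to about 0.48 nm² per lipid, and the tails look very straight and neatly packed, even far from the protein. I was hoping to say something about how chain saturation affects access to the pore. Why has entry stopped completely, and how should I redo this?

Your DPPC has frozen into a gel. Straight, packed tails and 0.48 nm² per lipid are characteristic, and lipids then barely diffuse. Real DPPC melts at 314 K, while POPC remains fluid at 283 K, so your comparison confounds saturation with phase.

Rerun both at 323 K from fresh fluid bilayers, with the same elastic network, semi-isotropic pressure coupling and three replicas of about 10 µs each. Check early that DPPC stays near 0.60 to 0.65 nm² per lipid and keeps diffusing. Count entries per entrance visit to help separate access from mobility.

Track cavity water too, since the network may keep a closed pore artificially wet. If yours dewets atomistically, also compare both membranes with water restrained out, which can increase entry and erase a composition difference.

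If 283 K is essential, compare POPC with DOPC, which varies unsaturation while staying fluid. DLPC offers saturated tails but also thins the membrane. If your collaborators used DPPC, their membranes were probably gel too.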